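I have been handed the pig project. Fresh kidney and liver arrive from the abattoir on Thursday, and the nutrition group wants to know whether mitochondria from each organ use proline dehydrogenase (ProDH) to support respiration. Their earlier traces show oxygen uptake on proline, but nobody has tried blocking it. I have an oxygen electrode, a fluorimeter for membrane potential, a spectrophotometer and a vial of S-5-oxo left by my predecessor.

Above all, I need an inhibitor that demonstrably works in each organ, so I will order tetrahydro-2-furoic acid (THFA). In mouse mitochondria, THFA curbs proline respiration in both organs, while 10 mM S-5-oxo does so in liver and leaves kidney much as it was. The inherited vial alone could give me a false negative. That knowledge comes from one lab, and I must establish what holds for pigs myself.

First, I will record respiration on 5 mM proline with 2 mM ADP. Glutamate and malate would mask the signal, and succinate would act synergistically, so they stay out.

Next comes THFA at 2, 5 and 10 mM, with proline unchanged because the two compete. S-5-oxo gets parallel runs, with mouse liver mitochondria as its positive control.

Then I will check the enzyme itself, using vehicle and equal doses of each inhibitor. I will incubate 0.25 mg mitochondria with 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C. I will add half a volume of 10% trichloroacetic acid and a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. After another 30 minutes, I will read absorbance at 440 nm against a proline-free blank. Dividing absorbance by (2.58 × path length in cm) gives product in mM.

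Finally, I will look at membrane potential. Polarization on proline should persist with rotenone and atpenin A5 and collapse with myxothiazol, since ProDH's electrons bypass complexes I and II but need complex III.

If an organ passes those checks and responds to THFA, I will credit ProDH whatever S-5-oxo does. If neither compound inhibits the pig enzyme, I will report that the question remains open.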